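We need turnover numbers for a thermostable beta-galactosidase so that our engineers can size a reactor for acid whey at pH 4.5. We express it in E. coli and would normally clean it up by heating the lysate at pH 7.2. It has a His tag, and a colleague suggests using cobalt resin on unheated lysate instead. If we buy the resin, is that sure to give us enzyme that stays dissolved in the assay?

No. Heat-enriched preparations can precipitate in acid, which would distort your turnover numbers, but the evidence is thin and comes from an archaeal reductase. Resin works for that enzyme, yet cannot rescue one that is itself acid-insoluble.

Hold equally diluted heated aliquots at pH 4.5 and 7.2 under assay conditions. Spin, compare supernatants and pellets by SDS-PAGE, and assay the acidic supernatant. Keep heating if the enzyme stays soluble and active. If it pellets only in acid, try resin. If that preparation or the neutral control pellets, change pH, salt or enzyme concentration.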